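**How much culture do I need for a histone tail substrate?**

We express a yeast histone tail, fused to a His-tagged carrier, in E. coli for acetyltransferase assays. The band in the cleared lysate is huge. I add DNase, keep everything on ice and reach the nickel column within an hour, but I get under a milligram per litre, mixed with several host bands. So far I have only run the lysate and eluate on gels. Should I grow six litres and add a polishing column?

**Best answer:** Before growing more, blot your flow-through and wash. Histone tails are strongly cationic, and fusions like yours can stay dissolved while barely attaching to nickel, conceivably because the His tag is covered. DNase and quick work do not ensure capture, and polishing cannot retrieve what went down the drain.

If the target is there, divide your next lysate before spinning it. Handle half as before. To the rest, containing EDTA-free protease inhibitors, add one-ninth its volume of 2% sarkosyl for a final 0.2%. Leave it rocking at room temperature for 15–18 hours. Spin, filter, load and wash normally, but put 0.2% sarkosyl in your 500 mM imidazole elution buffer as well. Dialyze it out before any assay.

This can give far more target and a much cleaner pool without unfolding the carrier. It is only established for a handful of constructs, so compare your halves by milligrams eluted times fractional purity. Histone tails are easily cleaved, so also confirm the intact mass. If you find clipping, test less time or a lower temperature, and recheck recovery.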